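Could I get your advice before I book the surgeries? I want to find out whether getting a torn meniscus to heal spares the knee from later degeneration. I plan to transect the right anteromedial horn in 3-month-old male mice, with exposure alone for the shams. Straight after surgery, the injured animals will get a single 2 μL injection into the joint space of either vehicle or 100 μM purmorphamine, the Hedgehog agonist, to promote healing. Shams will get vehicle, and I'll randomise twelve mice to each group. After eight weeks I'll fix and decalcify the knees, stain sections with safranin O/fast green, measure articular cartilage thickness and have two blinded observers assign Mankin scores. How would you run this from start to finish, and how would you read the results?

Let's draw the chain we want to test: drug, healed meniscus, better load sharing, preserved cartilage. We can also draw an arrow straight from drug to cartilage, because the injection bathes the whole joint. How big is that arrow? We're giving 0.2 nmol once, and free drug should clear in roughly hours to days. That could start a repair response, but to mimic success it would have to protect cartilage through eight weeks of abnormal loading. Sustained Hedgehog activation in cartilage also tends to promote hypertrophy and degeneration, so a direct effect is more likely to shrink our benefit than to create it.

Next, we need to know whether the tear actually healed, which cartilage scores can't tell us. Fortunately, we can see that in the same knees.

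So we randomise across cages, confirm complete transection, close the capsule and inject slowly to limit leakage, matching solvent and analgesia across groups. At eight weeks we fix, decalcify in EDTA and cut serial sections through both the tear and the medial weight-bearing surfaces. We stain in balanced batches, measure thickness at fixed landmarks and assign Mankin scores. Separately, we score tissue bridging and repair quality at the tear.

I'd book the three groups of twelve, with that repair score added. We expect vehicle-treated tears to heal poorly and show higher Mankin scores and thinner cartilage than shams. If purmorphamine improves bridging and moves the cartilage towards sham values, the likeliest reading is that healing spared the joint, especially if the best repairs have the best cartilage. Bridging without protection suggests mechanically inadequate repair or an offsetting drug effect, while no bridging leaves our question untested. Protection without bridging would be our reason to pursue a direct action, using an injury the drug cannot repair, such as meniscectomy.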